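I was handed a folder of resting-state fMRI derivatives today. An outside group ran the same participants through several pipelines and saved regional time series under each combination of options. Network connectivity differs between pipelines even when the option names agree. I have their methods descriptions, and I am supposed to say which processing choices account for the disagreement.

What do I actually know about these files? I know their names, and a file called "filtered" can have missed the filter. If I rank the documented choices now, I could blame motion regression for a step that never ran.

So I need both filtering variants from each pipeline, with participants and atlas fixed. A maximum absolute difference of zero will expose duplicates. Spectra, scaled by the correct repetition time, will tell me whether such a pair is filtered twice over or both unfiltered. I'll judge by the upper cutoff, since detrending also removes slow power.

Then I'll compare unfiltered outputs throughout, taking each person's pipeline gap per network in z = arctanh(r). The change from the original gap estimates what the mismatch contributed. Limited evidence suggests hundredths of a z unit, so a large gap will probably survive. If within-network correlations barely exceed between-network ones, I'll examine region ordering and alignment.

My report should begin with any verified mismatch and its measured share. The documented choices remain guesses until I vary them singly, which I can start immediately if the spectra agree.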